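Dear student,

Seeing earthworms breed poorly in a natural soil, a hasty reader might call it contaminated. It may simply be too dry. The standard moisture setting, a percentage of water holding capacity, suits artificial soil. Finer pores grip water more tightly, leaving the worms less at the same percentage.

Similarly, microscopists who enlarge specimens in a swelling gel predict spacings from the gel's expansion. Yet the filaments beneath a trypanosome's surface end up farther apart than predicted, probably because different materials swell differently. A narrow search around the expected spacing can miss them.

In both cases, a number that suits one material makes another seem more like it than it is. Now consider your plan.

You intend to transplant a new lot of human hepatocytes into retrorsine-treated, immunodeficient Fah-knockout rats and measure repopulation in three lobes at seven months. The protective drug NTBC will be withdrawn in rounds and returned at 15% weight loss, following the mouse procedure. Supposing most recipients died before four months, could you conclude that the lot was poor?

Your percentage is borrowed too, and it brings the mouse's tolerance with it. The mouse is your artificial soil or gel, and the rat is the material assumed to match. But rats last only about ten days without NTBC, where mice last weeks longer, and weight does not reliably reveal their liver injury. Late rescue could therefore make you discard perfectly good cells.

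A microscopist can recentre the search, but shifting an unreliable weight threshold is not enough. Restore the drug on a schedule checked beforehand in untransplanted rats. Start a week before surgery, repeating seven days at 0.2 mg/L and four at 5 mg/L. Do not stretch to nine days, which kills about half. Keep weight as grounds for earlier rescue, and judge the lot by human albumin and tissue staining under that regimen.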